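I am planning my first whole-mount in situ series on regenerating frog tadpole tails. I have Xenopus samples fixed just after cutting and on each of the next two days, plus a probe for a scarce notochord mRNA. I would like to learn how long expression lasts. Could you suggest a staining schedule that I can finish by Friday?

Build the schedule around the older stumps and reserve a full day for color. Their wounds have closed, restricting entry to the notochord, so a protocol sufficient for new cuts can make persistent expression vanish. Pilot those stumps with a 15-minute proteinase K digestion and 10-minute washes in PBS containing 0.2% Tween. Start BM Purple with levamisole by Thursday morning and allow about 24 hours, watching sense controls for background. Keep them developing even when the day-zero tails look finished. Access may still differ, so paler staining alone does not establish less mRNA.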